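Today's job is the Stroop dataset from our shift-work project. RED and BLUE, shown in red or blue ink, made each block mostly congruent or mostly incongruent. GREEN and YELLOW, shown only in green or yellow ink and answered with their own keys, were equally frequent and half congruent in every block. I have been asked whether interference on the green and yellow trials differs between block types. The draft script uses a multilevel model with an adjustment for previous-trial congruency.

I should first establish whether the analysed words change their congruent proportion between blocks. When they do, retrieving a word's last response, even from several trials earlier, helps different trials in each block and can imitate control. GREEN and YELLOW stay half congruent, so their last response matches about half the time in every condition. The benefit cancels out of the interaction.

Support for that retrieval account is mixed anyway, and a tally of matches by condition will verify the balance. I will run the script as drafted and report the interaction with its confidence interval.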